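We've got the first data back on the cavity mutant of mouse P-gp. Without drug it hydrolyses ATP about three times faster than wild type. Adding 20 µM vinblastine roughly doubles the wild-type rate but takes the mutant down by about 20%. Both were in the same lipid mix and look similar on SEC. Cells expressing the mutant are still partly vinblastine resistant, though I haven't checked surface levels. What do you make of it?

My reading is that the mutation partly mimics drug binding, favouring closure of the nucleotide-binding domains, or lets a lipid act as a substrate. P-gp typically has a bell-shaped drug response, so an already activated mutant may show only the inhibitory side. With vinblastine it still runs at 2.4 times the wild-type basal rate, slightly above stimulated wild type. The drop could simply mean that its drug-free cycle is now faster than its drug-loaded one, in which case vinblastine would lower the rate even while being transported.

The main alternative is that the curve has shifted left and 20 µM overshoots the stimulation peak. Titrate vinblastine from about 10 nM to 100 µM on both proteins at constant DMSO, with verapamil for comparison. Stimulation at low doses would indicate higher apparent affinity, whereas a flat curve that then falls would favour constitutive activation. Use a second prep and a vanadate control, since similar SEC profiles don't exclude a contaminating ATPase.

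The resistance suggests that transport survives, but I wouldn't call the mutant uncoupled until you have surface levels. Use surface biotinylation, as the common antibodies MRK16 and UIC2 are directed against human P-gp, and confirm that tariquidar reverses the resistance. Low surface expression could explain the partial resistance by itself, while normal expression with slower efflux would support poor coupling.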